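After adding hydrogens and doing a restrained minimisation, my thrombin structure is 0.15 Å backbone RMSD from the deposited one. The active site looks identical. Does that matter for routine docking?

No, that's fine for routine docking. A backbone RMSD of 0.15 Å is what you'd expect from a restrained minimisation, comparable to the coordinate uncertainty of a good crystal structure and below the 0.3 Å limit commonly used in preparation. Go ahead with the prepared structure.

A few setup choices will affect your results more than that shift.

1. Keep Asp189 at the bottom of the S1 pocket deprotonated, and normally leave His57 neutral with its proton on ND1. Amidines and guanidines on your ligands should be positively charged.

2. Centre the grid on the crystal ligand and cover S1 through S4, for which a box of roughly 22 to 25 Å per side is usually enough in Vina.

3. Remove bulk waters, but consider the one above Tyr228 in S1. Benzamidine-type ligands usually retain it, while chloroaryl groups displace it, so a mixed library may deserve a grid with it and one without.

Before the full run, redock the crystal ligand from a freshly generated conformer, if there's a noncovalent one. A top pose within about 2 Å heavy-atom RMSD is the usual sign that you're ready. If the structure contains a covalent inhibitor such as PPACK, use a known noncovalent ligand from an aligned thrombin structure for that test.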